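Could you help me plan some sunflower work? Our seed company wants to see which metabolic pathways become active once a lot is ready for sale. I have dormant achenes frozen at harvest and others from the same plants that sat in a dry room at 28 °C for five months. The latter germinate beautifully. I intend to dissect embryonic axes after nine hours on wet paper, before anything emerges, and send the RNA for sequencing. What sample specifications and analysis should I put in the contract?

The usual contract requires an RNA Integrity Number (RIN) of 7 for every sample, on the assumption that healthy seeds give intact RNA. That could exclude your whole stored lot. Warm, dry afterripening can take about two units off RIN even when germination is perfect, and nine hours of water is unlikely to reverse it.

That figure rests on one red rice genotype, so first extract a few replicates of both sunflower lots together. A steady deficit beside intact dormant controls suggests a treatment effect. Poor controls, erratic values or readings far below 6 call for troubleshooting.

If the gap appears, write acceptance of values near 6 into the contract and specify a single degradation-tolerant library method. Also incubate both lots too cold for germination, checking that this supplies a second low-RIN group.

Ask the analysts not to correct blindly for RIN, because it will mirror dormancy status. Have them compare detected gene numbers, dominant transcripts and clustering. If only one low-RIN group diverges, degradation alone is an unlikely explanation. Finally, increased respiration or fermentation transcripts could signal recovery from storage rather than dormancy release.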